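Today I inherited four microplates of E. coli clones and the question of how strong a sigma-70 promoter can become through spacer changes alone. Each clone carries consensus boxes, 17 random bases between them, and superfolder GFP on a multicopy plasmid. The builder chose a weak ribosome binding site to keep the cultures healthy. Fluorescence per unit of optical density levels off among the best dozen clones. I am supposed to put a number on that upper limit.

That plateau could mark what the cells tolerate. The weak ribosome binding site only reduces protein burden, and harm from transcription or the RNA could still have removed most variants before colonies appeared.

My first job is to measure the loss. I will repeat the assembly several times next to a 15 bp spacer library and a library lacking both boxes, using one batch of competent cells and equal DNA. Estimated survival is library yield divided by control yield, judged against the variation between repeats.

Next I will sequence about 48 clones from each. A motif with k specified bases at one position should occur at 1/4^k, so the two-base extended −10 should appear in about one clone in sixteen. The boxless library will expose any synthesis bias. Comparing bright clones with dim ones would miss an excess that both share.

If colonies are scarce or sequences skewed, I will label my number "strongest recoverable in this construct." How widely this happens is not established, so I will let those controls settle the wording.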